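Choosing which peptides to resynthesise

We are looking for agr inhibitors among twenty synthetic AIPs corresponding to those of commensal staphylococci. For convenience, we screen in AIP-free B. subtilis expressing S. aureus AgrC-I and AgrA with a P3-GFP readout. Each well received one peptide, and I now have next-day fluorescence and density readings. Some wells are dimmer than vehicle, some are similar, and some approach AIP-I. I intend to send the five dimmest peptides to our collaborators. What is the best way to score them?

Score each as (F_peptide − F_vehicle)/(F_cognate − F_vehicle), where F is fluorescence per OD600 after blank correction and the cognate is saturating AIP-I. Retain scores below zero. However, choosing only the dimmest wells could lose good inhibitors.

In this host, peptides that block agr in S. aureus can land on either side of vehicle, and some score around one half or higher. The evidence is limited, but the known reversals involve natural AIPs and close analogues, which makes your library a likely place for them. Run S. aureus AIP-II and AIP-III to see how your strain treats established inhibitors.

Next, retest all twenty against a fixed activating dose of AIP-I. Keep those that lower its signal without impairing growth, however bright they were alone, and rank them by titration. Single wells discriminate poorly when basal AgrA activity squeezes the range to around twofold.

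Have your collaborators confirm direction in an S. aureus reporter. Send some apparent activators too, because failure to inhibit in Bacillus does not exclude native inhibition.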